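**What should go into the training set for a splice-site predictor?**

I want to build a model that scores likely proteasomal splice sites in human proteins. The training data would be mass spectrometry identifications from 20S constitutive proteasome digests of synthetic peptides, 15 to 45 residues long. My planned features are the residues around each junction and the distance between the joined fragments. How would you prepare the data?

**Best answer:** Sort the products by position first, or your model may learn where your peptides happened to stop. Around half of unique products with an original end are called spliced, versus roughly an eighth of internal ones, so artificial ends will dominate a pooled training set.

Remove products seen without enzyme. That leaves behind false splices cut from synthesis impurities, so also look for faulty precursors in each undigested substrate, especially deletions, and drop products sharing their junctions. Verify the most influential examples with independently made substrate.

Use an eight-residue minimum for everything. Label a product terminal when any part of it, including either splice partner, contains the substrate's first or last residue. Record the spliced share of the terminal and internal classes separately for each substrate.

Restricting training to internal products avoids the influence of the ends, though across your length range you should expect to lose about 70% of spliced identifications. Budget for that loss, train on the internal junctions, and drop the distance feature, because partner distances differ in proteins even after this restriction.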